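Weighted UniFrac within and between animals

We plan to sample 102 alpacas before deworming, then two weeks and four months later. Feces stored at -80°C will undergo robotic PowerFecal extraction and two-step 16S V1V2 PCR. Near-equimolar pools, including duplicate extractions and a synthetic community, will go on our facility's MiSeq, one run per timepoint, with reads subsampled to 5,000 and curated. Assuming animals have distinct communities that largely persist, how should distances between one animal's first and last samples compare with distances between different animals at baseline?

I notice that every first-to-last comparison crosses sequencing runs, whereas baseline comparisons between animals stay within one. Any batch effect would therefore tend to inflate the within-animal distances. To erase the expected gap, though, it would have to shift abundant lineages by something approaching the differences between alpacas.

Could any step do that? Freezing can alter cell recovery, but every sample is frozen, and extra months at -80°C matter little. Bead beating and inhibitor removal favor some DNA, but the robot does so consistently. Contaminants from reagents, plastics or neighboring wells are swamped by fecal DNA. V1V2 primers and two-step PCR introduce biases shared across timepoints. Pooling mainly affects depth, and 5,000 reads estimate abundant lineages reasonably well. Flow cells can differ somewhat in length bias and error rate, but errors and index misassignment mostly create rare or closely related sequences, which barely move weighted UniFrac. I expect a small technical contribution, which I can gauge by including the synthetic community in every run, with duplicate extractions showing preparation noise.

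I also wonder about deworming and four months of seasonal diet change. Both could add real distance, but a shift large enough to overwhelm individuality would contradict the assumed persistence.

So I expect an animal's first and last samples to be closer, on average, than samples from different animals at baseline. The within-animal distances should exceed those between duplicate extractions and overlap the between-animal distribution, since herd mates share dominant lineages. Separate runs may narrow the gap slightly but are unlikely to reverse it.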